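A criterion modeled on typical examples rejects genuine ones that are atypical.

Plant geneticists seeking short regulatory sequences ahead of genes may reject any found fused to the main protein's sequence, taking them for annotation errors. Real regulators vanish too, because their genes can also make fused transcripts through alternative splicing.

Immunologists recognize Thetis cells in mouse lymph nodes by the protein RORγt. One subset makes so little that, in young mice, requiring it misses about half the members. Both rules treat a common trait as universal.

**Exercise**

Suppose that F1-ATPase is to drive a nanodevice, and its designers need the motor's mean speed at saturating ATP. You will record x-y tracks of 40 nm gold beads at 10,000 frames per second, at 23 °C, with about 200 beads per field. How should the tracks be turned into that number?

**Solution**

Some rule must decide what counts as a rotor, and the familiar one, a clear circle, overlooks unusual members. Rotors with blob-shaped tracks correspond to the fused regulators and dim cells, and may be the majority. In F1 assays, circles can also run slow, understating speed by roughly 20% without disturbing Km or the kinetic fit.

Readmitting the rejects is insufficient here, because noisy angle traces drop turns. Use the two-sided spectrum of x + iy for selection and measurement alike. Excluding drift, divide summed forward-minus-reverse power by total power, and initially require 0.15 overall and 0.2 while spinning. Confirm that almost nothing passes without ATP. Fit a Gaussian to each accepted difference spectrum and average the center frequencies.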